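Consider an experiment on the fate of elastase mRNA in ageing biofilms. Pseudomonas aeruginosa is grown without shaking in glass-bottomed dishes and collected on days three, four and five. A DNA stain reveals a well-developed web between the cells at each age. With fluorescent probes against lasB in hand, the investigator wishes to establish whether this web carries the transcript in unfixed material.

Direct hybridisation yields little signal, because the web's DNA shields the RNA bound to it. Partial digestion must come first. Incubate replicate dishes with RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL for 30 minutes at 37°C, in buffer containing magnesium and calcium, then rinse and hybridise. Adopt the lowest concentration that labels continuous fibres clearly, usually 0.05–0.1 mg/mL. Excess enzyme destroys both web and signal. Digest all ages and negative controls identically, retain an untreated dish as a structural reference, and repeat the titration for each enzyme batch.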